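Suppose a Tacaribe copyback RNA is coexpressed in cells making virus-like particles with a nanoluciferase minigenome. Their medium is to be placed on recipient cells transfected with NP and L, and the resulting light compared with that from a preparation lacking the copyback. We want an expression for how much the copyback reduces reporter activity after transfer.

Let S be the recipient signal with the defective RNA, C the signal without it, and B the background from producers lacking L. Remaining activity is

R = (S − B)/(C − B).

Inhibition, 1 − R, is informative only if recipients respond to differences between supernatants. For inhibitory Tacaribe deletion genomes, R is below one in untransfected Huh7 cells. With abundant NP and L it moves most of the way to one, despite the reduced minigenome supply. Hence R near one in boosted recipients does not establish absence of interference.

Copybacks may or may not behave likewise, so measure R in both recipient types. To validate C, test copyback-free medium neat and at 1:3, 1:10 and 1:30. Require it to follow dilution and clearly exceed both B and carryover, measured immediately after the post-uptake wash. If untransfected cells fall short, try producer helper dose × (recipient well area/producer well area), titrated to the lowest clear signal, and require responses to dilution and a known inhibitor.

If they pass, report 1 − R from the untransfected recipients.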